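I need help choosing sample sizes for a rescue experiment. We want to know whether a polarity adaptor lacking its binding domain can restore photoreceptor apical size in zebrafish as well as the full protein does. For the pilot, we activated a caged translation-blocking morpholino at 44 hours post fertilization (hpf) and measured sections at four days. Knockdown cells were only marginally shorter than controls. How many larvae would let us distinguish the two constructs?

Redo the pilot with uncaging at about 30 hpf before calculating any sample size. That time is differentiation onset, about 52 hpf, minus a 22-hour lead. Your eight-hour lead probably left much of the native adaptor in place, because the morpholino has to be freed and find its target before the existing pool can run down. With little defect to rescue, even an inactive construct would look adequate, and more larvae would not fix that.

The best lead is uncertain and may vary by protein, so include groups at 24, 36 and 42 hpf. Stain for the adaptor at 52 hpf, and select the latest time giving a substantial defect in a properly layered retina. Lingering protein probably sustains layering despite the early exposure. Carry injected, unirradiated siblings through to fixation, and count photoreceptors so that failed differentiation is not mistaken for altered shape.

Then use the new deficit and the variation between larvae to size the rescue experiment for the smallest difference between constructs that matters to you.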